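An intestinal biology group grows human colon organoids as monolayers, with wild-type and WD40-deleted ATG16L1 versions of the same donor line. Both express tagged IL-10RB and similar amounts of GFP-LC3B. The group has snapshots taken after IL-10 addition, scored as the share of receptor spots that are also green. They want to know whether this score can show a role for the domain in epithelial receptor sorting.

Suppose a receptor spot is visible for time T, has probability p of reaching LC3, and stays with it for time d. With chance overlap b, the score is approximately b + p × d/T when overlap is sparse. The genotype gap is therefore the difference in p multiplied by d/T. If contact occupies a sliver of the spot's life, as seems likely for IL-10RB, that gap sinks into the noise.

It follows that you should prolong contact before taking the snapshot. Give both monolayers bafilomycin A1, initially 75–100 nM for one to two hours, and maintain it through 30 minutes of IL-10 at 50 ng/ml. You might expect p to collapse, because the drug inhibits another WD40-dependent process, V-ATPase-driven lipidation. That sensitivity does not carry over to this receptor's overlap.

Ordinary autophagosomes also accumulate and raise b, so estimate it by shifting one channel, and image a drug-only well. Record spot totals beside each cell's score. Organoid conditions are not established, so adopt the shortest exposure that clearly separates your genotypes.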